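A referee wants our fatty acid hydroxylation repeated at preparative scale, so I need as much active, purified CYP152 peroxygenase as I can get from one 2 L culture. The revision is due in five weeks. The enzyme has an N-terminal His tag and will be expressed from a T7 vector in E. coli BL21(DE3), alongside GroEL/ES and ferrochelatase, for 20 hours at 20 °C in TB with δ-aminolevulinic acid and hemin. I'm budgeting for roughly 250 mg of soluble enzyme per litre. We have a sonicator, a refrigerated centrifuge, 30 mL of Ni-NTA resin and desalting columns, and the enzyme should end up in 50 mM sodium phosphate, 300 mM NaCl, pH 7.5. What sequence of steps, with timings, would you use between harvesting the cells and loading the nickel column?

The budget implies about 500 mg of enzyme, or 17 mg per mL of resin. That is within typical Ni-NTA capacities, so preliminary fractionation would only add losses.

Active yield, however, counts only molecules containing heme. Could any left empty by the cells still be rescued after harvest? Hemin crosses the envelope of ordinary laboratory E. coli poorly, and lysis removes that barrier. Against this, internal synthesis may already have sufficed, empty protein may not accept heme, and waiting in lysate risks degradation.

The balance cannot be argued out and has to be judged from experimental results. Even fully supplemented cultures can leave roughly half of a CYP152 without heme. Overnight hemin treatment of the lysate brings occupancy to about 75%, and the gain outweighs the losses. This is known for only a few family members, but it justifies one day out of five weeks.

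Harvest at 5,000 g for 15 minutes. Resuspend over 15 minutes in cold 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Sonicate in pulses on ice over an hour, then spin at 20,000 g for 45 minutes. Precipitate nucleic acids with 0.1% polyethylenimine and spin for 20 minutes. Assay total protein, reserving a small untreated sample to purify for comparison of heme content and activity. Add 0.02 mg freshly dissolved hemin per mg protein, mix for 16 hours at 4 °C in darkness, spin for 30 minutes, and load.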